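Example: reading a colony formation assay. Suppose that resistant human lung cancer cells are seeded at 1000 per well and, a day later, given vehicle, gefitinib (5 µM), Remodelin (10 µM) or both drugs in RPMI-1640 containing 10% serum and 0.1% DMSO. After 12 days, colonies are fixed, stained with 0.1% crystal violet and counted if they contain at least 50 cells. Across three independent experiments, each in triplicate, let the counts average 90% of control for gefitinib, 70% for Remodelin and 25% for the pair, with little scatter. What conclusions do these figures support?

Remodelin makes these resistant cells more sensitive to gefitinib, and at these doses the pair suppresses colony formation considerably more than independent effects would predict.

Gefitinib alone removes only 10% of colonies, as befits a resistant line, and Remodelin removes 30%. Acting independently, they would leave 0.90 × 0.70, or 63% of control, whereas only 25% remains. Put another way, gefitinib cuts the count by about 64% when Remodelin is present. A gap this large, with little scatter across three independent experiments, supports synergy by the Bliss criterion.

Could the DMSO contribute? Most cultured lines tolerate 0.1% well, and every well, including the control, contains that same amount. Any small solvent effect is already in the baseline and cannot explain the extra loss with both drugs.

The endpoint is the ability to produce at least 50 cells in 12 days, so the loss can include death, arrest and slowed division. The combination reduces that ability to a quarter of its control level.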